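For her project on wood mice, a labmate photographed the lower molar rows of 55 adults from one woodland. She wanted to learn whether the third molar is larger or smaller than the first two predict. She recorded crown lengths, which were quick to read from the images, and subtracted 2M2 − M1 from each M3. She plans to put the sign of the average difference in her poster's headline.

That headline could flip if she used crown area, because width may change differently from length along the row. Neither measure is known to be better. She should take widths from the same photographs, multiply by length, and calculate (M3 − 2M2 + M1)/M1 per mouse for length and area separately. Each mean needs a 95% bootstrap interval. A plain "larger" requires both intervals above zero, and a plain "smaller" requires both below. In any other case, the poster should give each measure's result, and she should check width ratios before suggesting causes.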